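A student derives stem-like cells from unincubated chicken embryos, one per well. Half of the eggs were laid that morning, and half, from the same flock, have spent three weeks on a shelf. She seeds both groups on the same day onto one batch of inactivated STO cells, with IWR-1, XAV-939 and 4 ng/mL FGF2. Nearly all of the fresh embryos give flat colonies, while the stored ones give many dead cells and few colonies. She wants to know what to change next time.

**1. Most people would first try using only fresh eggs. Is that sensible here?**

Yes. Prolonged storage kills blastoderm cells, and storage is what separates her two groups. They share a flock, a medium and a feeder batch, so the straightforward reading holds.

**2. When would scarce colonies point to the feeder instead?**

They would do so if the cells were on primary mouse embryonic fibroblasts. With FGF2 and WNT inhibitors, chicken cells mostly differentiate on that layer, and even healthy embryos succeed only about a tenth of the time. The remedy is STO with both inhibitors and low FGF2. She already uses those conditions, and her fresh embryos show that this batch supports colonies.

**3. How should she proceed?**

She should keep the culture conditions and dissect soon after laying. For each group, she should divide the embryos giving colonies by the embryos seeded and report the fractions separately. A trypan blue count before plating can confirm poorer viability after storage. She should still plan on only several passages, which is normal for these cultures.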